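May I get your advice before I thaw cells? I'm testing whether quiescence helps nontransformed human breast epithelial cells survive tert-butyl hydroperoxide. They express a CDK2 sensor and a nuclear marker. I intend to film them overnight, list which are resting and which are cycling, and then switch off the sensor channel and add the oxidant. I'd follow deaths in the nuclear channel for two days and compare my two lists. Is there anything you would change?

Leave the sensor channel on. Oxidative stress quickly sends many cycling cells of this type into quiescence, so your cycling list will go out of date, and equal survival wouldn't rule out protection. Use the CDK2 traces to make three lists: lineages resting beforehand, lineages that stop cycling after dosing, and lineages that carry on. Plot survival for each, and expect the last to do worst. Thaw p21 knockouts too, since they lack spontaneous quiescence, and film them beside wild type with oxidant and with vehicle as your cross-check.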